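At a glance I'd have said that broth in a diatom's growth plates merely feeds contaminants. Yet equal numbers of diatoms yield more colonies after DNA transfer from bacteria if they were raised with broth, possibly through altered physiology.

Then there are predatory bugs, which eat few inferior prey between spells of rich food, even with nothing else available. They probably live on reserves. In both cases, yesterday's conditions show up in today's measurement.

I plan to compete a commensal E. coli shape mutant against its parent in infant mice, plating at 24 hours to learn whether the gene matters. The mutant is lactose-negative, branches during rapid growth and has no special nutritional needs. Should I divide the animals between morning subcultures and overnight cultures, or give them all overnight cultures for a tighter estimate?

My bacteria have a past too, and identical hosts needn't erase its effects. The flask is my growth plate or previous meal. Neither parallel gives the direction, but some shape mutants regain normal form in stationary phase, and an overnight inoculum can then conceal a large colonization defect. The evidence is narrow, but I could end up precisely and wrongly dismissing the gene.

I'll divide the animals, with both strains exponential in one arm and both stationary in the other. I'll image the inocula, match doses by viable counts, and divide each recovered strain ratio by its own plated input ratio. Only if both arms come out near one will I say that the gene contributes little here.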